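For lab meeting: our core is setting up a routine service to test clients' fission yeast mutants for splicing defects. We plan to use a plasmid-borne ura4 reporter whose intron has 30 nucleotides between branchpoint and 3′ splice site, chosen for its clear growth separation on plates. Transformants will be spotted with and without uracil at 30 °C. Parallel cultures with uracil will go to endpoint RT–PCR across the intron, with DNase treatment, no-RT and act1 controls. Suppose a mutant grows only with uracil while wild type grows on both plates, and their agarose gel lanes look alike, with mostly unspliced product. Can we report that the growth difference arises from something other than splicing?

The inference requires the gel to detect any loss of splicing large enough to stop growth. DNase treatment and the no-RT control address plasmid DNA masquerading as unspliced RNA, and act1 shows that RNA recovery and reverse transcription worked. None of these establishes sensitivity to changes in the spliced product.

Fission yeast branchpoints usually lie about a dozen nucleotides from the 3′ splice site, so a spacing of 30 should make this a poorly spliced intron. The mostly unspliced wild-type lane agrees. Wild type therefore grows on a minority of its reporter transcripts, which is plausible because a multicopy plasmid needs to supply only enough Ura4 enzyme to meet the demand for pyrimidines.

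Suppose, for illustration, that wild type splices 5% of the transcripts and the mutant 1%. Functional message falls fivefold, which could readily cross the threshold for growth. The unspliced share, meanwhile, rises only from 95% to 99%, an invisible change on agarose. The informative spliced band is faint in both lanes, binds less stain per molecule because it is shorter, and is measured after amplification may have plateaued. Even a twofold loss of message could matter on plates, where differences in growth rate compound over many generations. The clear growth separation for which the reporter was chosen is thus entirely compatible with similar lanes.

Altered plasmid copy number, transcription or pyrimidine metabolism could also explain the phenotype, but these observations do not favor them over splicing.

Reporting a cause other than splicing would carry a serious risk of clearing true splicing mutants, so the result should be reported as unresolved. The service should replace the endpoint gel with RT–qPCR for the exon junction relative to total reporter RNA, and test an otherwise identical intronless reporter to establish whether the growth defect depends on the intron.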